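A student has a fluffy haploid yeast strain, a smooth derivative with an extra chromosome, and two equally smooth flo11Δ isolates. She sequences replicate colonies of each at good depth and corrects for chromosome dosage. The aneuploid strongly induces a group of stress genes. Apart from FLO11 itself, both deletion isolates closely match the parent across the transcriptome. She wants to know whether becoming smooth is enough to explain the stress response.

**What would be wrong with quickly rejecting her control?** It would discard a sound comparison. Her deletions lose colony structure while barely changing expression.

**When does flo11Δ mislead?** It misleads when Flo11 loss alters many genes, including its own regulators, and overlap with a variant gets blamed on shape. That calls for a quieter smooth mutant that retains FLO11 expression. Her isolates show no such response.

**How should she proceed?** She should compare each strain with the parent as usual and conclude that smoothness alone does not explain the stress response.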